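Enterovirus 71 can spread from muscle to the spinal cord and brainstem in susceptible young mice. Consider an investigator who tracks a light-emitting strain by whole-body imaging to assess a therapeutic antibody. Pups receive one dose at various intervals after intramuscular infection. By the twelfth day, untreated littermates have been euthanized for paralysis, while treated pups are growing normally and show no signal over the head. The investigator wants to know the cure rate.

A cure rate cannot yet be calculated. Neutralizing antibody can slow a neurotropic infection without ending it, and lasting control may depend on the host's own immunity. A pup whose disease is merely postponed can look exactly like a cured one. Much of the evidence for this comes from lyssaviruses, and laboratories do not all agree, so test whether it applies to your model.

The most important step is to extend observation to several months. Virus can return two to three weeks after treatment, and fatal disease can appear after the second month even with normal immunity. Reaching three weeks in good health settles little.

Second, scan the injected muscle, spine and brain of every animal repeatedly. Persistent muscle signal suggests continuing infection, and a brightening brain warns of illness within days.

Third, analyze each treatment interval on its own, using the scans to ensure that some fall before neural invasion and some after. Earlier treatment generally works better against this virus. Evidence for a reversed order with other viruses is slight, but let long-term survival decide, and distrust rankings from a handful of pups.

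Fourth, determine the antibody's half-life. The share left equals 0.5^(days since dosing/half-life). A 13-day half-life leaves about a third at three weeks, and virus can break through before then.

Fifth, include two comparison groups. Treated animals without adaptive immunity show how much delay the antibody provides, and matching relapse times in intact animals point to failed host control. Animals given an equally neutralizing, Fc-disabled antibody show how much survival depends on effector functions.

Finally, examine survivors' tissues by quantitative RT-PCR, because scans miss low burdens and healthy animals can carry viral RNA for months. Report long-term survival and RNA status separately, and apply the conclusions only to a single dose without vaccination.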